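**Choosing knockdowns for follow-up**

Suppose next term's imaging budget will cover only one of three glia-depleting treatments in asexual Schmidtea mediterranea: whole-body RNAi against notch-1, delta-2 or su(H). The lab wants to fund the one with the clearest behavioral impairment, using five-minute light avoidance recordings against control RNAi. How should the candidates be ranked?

1. Record rested baselines, but postpone ranking. All three knockdowns look nearly normal at this stage.
2. Shake every group, including controls, for 20 minutes at 50 to 100 rpm, with an LED 25 to 30 centimeters overhead and no warming. This leaves knockdowns delayed or unable to reach the dark, while controls cope.
3. Record again after a brief, uniform delay, so recovery time is equal.
4. Keep worms that never arrive, since they show the greatest impairment. Fund the candidate whose decline most clearly exceeds the change in controls.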